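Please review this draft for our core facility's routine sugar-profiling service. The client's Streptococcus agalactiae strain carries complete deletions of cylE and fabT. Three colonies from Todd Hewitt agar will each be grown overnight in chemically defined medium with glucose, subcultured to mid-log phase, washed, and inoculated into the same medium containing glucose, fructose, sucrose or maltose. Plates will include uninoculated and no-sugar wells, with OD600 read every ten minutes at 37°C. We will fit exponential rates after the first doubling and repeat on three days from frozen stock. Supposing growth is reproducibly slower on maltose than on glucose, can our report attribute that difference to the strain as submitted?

We are being asked to describe the submitted strain, so let us start with how narrow that claim is. Assigning the phenotype to cylE or fabT would require the parent and complemented strains. Comparing two sugars within one strain requires neither.

Could our handling change the strain before we measure it? Complete deletions cannot simply revert, although a suppressor could spread if the medium imposed strong selection. Losing cylE removes haemolysin and pigment production, which are dispensable in broth. FabT represses fatty acid synthesis, so its loss alters membrane composition without creating a need for supplied fatty acids. We therefore have no obvious reason to expect defined medium to select strongly for a rescue mutation. With three colonies, brief culturing and three separate starts from frozen stock, sporadic variants would also tend to show up as disagreement between replicates.

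Next we consider the glucose preculture. Washing removes most carried-over sugar, and the no-sugar wells reveal any growth on reserves or other medium components. Cells may need time to induce maltose utilization, but we fit exponential rates after the first doubling, and readings every ten minutes let us distinguish an initial lag from a sustained lower slope. Any trace glucose in the maltose would tend to speed early growth, narrowing the difference we are supposing.

Finally, streptococcal chaining and settling can affect optical density. A constant difference in scattering per unit biomass would not change the logarithmic slope, and serious clumping would normally be visible in the curves we already collect. The uninoculated wells cover background drift and contaminated medium.

We are left with little risk that a reproducible difference comes from the procedure. We can run the service as drafted and report that the submitted strain grows more slowly on maltose than on glucose in this defined medium at 37°C.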